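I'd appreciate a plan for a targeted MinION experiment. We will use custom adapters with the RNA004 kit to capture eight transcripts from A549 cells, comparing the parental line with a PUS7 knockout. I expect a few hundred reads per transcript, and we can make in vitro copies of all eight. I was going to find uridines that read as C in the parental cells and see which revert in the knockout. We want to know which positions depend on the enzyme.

A uridine can be entirely converted to pseudouridine and still be read as U almost every time. This is known from synthetic RNA on RNA004, where Dorado's pseudouridine model detects such sites anyway. Targeted capture leaves the pore and basecaller unchanged, so starting from C calls could hide real PUS7 targets. I would proceed as follows.

1. Sequence your in vitro copies, made with ordinary UTP, and apply one Dorado model and one set of thresholds to all samples.
2. Check the signals in your own hands, as labs have had mixed results. Capture several sites independently known to be highly modified in A549 cells, get at least 20 reads each, and compare C fraction and Dorado occupancy with unmodified copies. If Dorado sees sites that mismatch misses, give up the mismatch screen. If mismatch clearly exceeds background, use it to corroborate calls. If both are faint, try a synthetic standard before calling anything unmodified.
3. Discard positions with genomic variants in either line, and require 20 reference-matching reads in each.
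4. Work out what fraction of those reads Dorado calls pseudouridine. For positions with plenty of C calls, also calculate a version that adds them to both numerator and denominator. Show both, because it isn't known which is closer to the truth.
5. Take off the false-positive rate of the corresponding centred 9-mer in the unmodified copies.
6. Keep positions with at least 20% adjusted occupancy in the parental line, and compare them with the knockout. Favour large losses, since Dorado's accuracy at partial occupancy hasn't been established.

Shortlist the positions whose adjusted occupancy falls towards zero without PUS7, including those that never showed a C signal, and take them to a chemical assay for independent confirmation.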